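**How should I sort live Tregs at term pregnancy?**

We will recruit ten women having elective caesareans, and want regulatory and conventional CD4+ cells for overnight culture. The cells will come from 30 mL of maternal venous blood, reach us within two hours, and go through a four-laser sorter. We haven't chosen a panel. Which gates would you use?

**Best answer**

Live sorting makes surface markers stand in for identity, so ask whether any real targets would fail the entry test. In bacterial RNA sequencing, for instance, demanding full-length alignment throws away genuine short fragments whose reads run into adapter.

Serious loss requires a sizeable class that breaks the rule. Decidua can contain one, its CD127-positive Tregs. That favours CD25-high CD26-low Tregs and a broad conventional gate there, although reports conflict and decidual users should check locally.

Your cells come from blood, where the standard gates were established and work well. Within live, single CD3+ CD4+ cells, sort Tregs as CD25-high CD127-low and conventional cells as CD25-low CD127-positive.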